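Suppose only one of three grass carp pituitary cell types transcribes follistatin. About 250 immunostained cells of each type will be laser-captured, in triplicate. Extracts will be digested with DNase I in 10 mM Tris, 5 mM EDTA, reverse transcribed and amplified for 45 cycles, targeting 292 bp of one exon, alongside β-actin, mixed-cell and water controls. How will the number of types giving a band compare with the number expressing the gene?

Your band will report any template containing that 292 bp sequence. Because it lies within one exon, genomic DNA and cDNA give identical products, and every cell type carries the gene. Specificity for transcription therefore rests on the DNase step.

DNase I needs magnesium or manganese, supported by calcium. Your buffer supplies none, and 5 mM EDTA will chelate traces from the extract or enzyme stock, so little digestion should occur. Is the surviving DNA enough to matter? About 250 diploid cells contain roughly 500 gene copies. Even allowing for sectioning, fixation damage and using only part of the extract, tens of copies could readily remain, and 45 cycles can detect that many.

Your controls would not expose this. Water should stay blank, while β-actin and the mixed cells would be positive either way.

Most likely, all three types will give a band although only one expresses follistatin, perhaps with weaker or occasionally missing bands in the other two. Digest in a buffer containing magnesium and calcium, adding EDTA only afterwards for heat inactivation. Include a no-reverse-transcriptase control for each sample, and preferably use primers spanning an exon junction.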